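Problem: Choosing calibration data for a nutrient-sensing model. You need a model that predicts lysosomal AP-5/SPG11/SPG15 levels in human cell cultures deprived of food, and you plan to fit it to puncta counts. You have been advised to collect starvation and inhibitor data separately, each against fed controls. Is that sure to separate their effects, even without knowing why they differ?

Yes. The comparison works whichever mechanism is responsible, because it measures each response directly. In cultured human cells, starvation raises lysosomal levels of this complex, while Torin1 or rapamycin lowers them below baseline. A model calibrated on the drugs would therefore predict the wrong direction.

Collect matched counts after 1 h at 37°C in medium, in medium with 250 nM Torin1, and in PBS with calcium and magnesium following three washes. Include an mTOR co-stain. Fit the nutrient term to the fed and starved counts only, and give the inhibitor its own term.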